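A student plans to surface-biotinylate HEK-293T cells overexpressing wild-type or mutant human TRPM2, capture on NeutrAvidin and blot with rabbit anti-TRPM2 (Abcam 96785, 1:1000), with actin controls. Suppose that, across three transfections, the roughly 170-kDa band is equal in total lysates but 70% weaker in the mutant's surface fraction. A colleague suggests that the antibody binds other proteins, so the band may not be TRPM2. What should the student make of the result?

Let's start with what makes the band. It is anything near 170 kDa that binds the antibody, and in the surface lane it must also have been captured on NeutrAvidin. TRPM2 is the right size and is overexpressed, but a host protein could contribute.

Now suppose we had no TRPM2 signal at all. Both samples are the same cells, treated alike, so we would expect a host protein to give similar bands in both. To explain our result, it would have to run at TRPM2's size, reach the surface and fall by 70% depending on which version of TRPM2 we transfected, three times over. That is a lot to ask. A constant background would instead shrink the difference: if it supplied 10 of the wild type's 100 units, our 30 versus 100 would really be 20 versus 90. Background could disguise lower mutant expression in the lysates, but it would have to dominate an overexpressed protein's band, which is unlikely. An empty-vector lane would check this cheaply.

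We should also ask whether biotin entered damaged cells, since active TRPM2 can be toxic and leakier wild-type cells would inflate their surface signal. That would take substantial intracellular labelling, which our actin controls should reveal as actin in the captured fraction.

With actin absent from that fraction and the exposures unsaturated, we should take the result as it reads. The mutant accumulates normally but has roughly 30% of wild-type surface abundance, through poorer delivery or faster removal. Cross-reactivity is not a good explanation for the difference.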